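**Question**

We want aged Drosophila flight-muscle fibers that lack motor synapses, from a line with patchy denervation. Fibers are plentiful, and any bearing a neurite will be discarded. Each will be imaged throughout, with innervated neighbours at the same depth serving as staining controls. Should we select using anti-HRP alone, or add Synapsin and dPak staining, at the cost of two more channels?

**Model answer**

Poor antibody penetration could make a fiber look bare, but the neighbouring controls would expose that.

The plan does use a sign of presence to judge something more demanding. Such signs overstate success when a structure outlasts its working parts. In aging mutants, HRP-labelled arbors can persist or lengthen while their boutons lose Synapsin and dPak.

That may well happen here, but it can only make a fiber look better innervated than it is. Every fiber with a neurite is rejected, whether its synapses are intact or not, and a fiber with no neuronal membrane cannot have a motor synapse. Extra markers would change no decision. Use anti-HRP alone, and keep the fibers that have no labelled neurites.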